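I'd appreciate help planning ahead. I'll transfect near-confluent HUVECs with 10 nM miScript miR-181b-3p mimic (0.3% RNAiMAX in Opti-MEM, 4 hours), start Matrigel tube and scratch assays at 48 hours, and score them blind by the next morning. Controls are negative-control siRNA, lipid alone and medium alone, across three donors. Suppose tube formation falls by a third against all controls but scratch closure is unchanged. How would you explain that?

The likeliest explanation is that the mimic impairs network assembly while sparing sheet migration. Scratch closure mainly requires a monolayer to crawl across a rigid surface, with some help from proliferation. Tube formation also requires cells to elongate, pull on soft matrix and establish stable new contacts, so repressing genes involved in those steps can reduce networks without slowing closure. Your controls argue against a lipid or general small-RNA effect, and normal closure makes broad toxicity unlikely.

Could the mimic have faded before the scratch closed? That is unlikely, because mimics loaded into Argonaute typically act for several days, near-confluent HUVECs divide too little to dilute them much, and you finish by about 72 hours. Both assays also run over the same period, so the tube defect indicates that the effect is present when migration is tested.

I would report reduced tube formation with no detectable change in scratch closure, then look for miR-181b-3p targets involved in matrix adhesion, contractility and cell junctions.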